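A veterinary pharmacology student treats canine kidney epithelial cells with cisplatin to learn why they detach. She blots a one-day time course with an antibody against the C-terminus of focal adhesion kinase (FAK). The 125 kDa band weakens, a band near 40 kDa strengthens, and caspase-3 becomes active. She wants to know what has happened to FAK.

A C-terminal antibody detects both FAK fragments and FAK-related non-kinase (FRNK), a separately transcribed protein of about 40 kDa.

**What besides cleavage could explain her blot?** DNA damage can induce FRNK while FAK is independently lost.

**Does active caspase-3 decide the matter?** No. Cisplatin can activate caspases under either explanation.

**What should she do before seeking a cleavage site?** She should treat cells with an upstream FAK exon disrupted, removing FAK but sparing FRNK's transcription unit. If the small band still appears, it cannot be a piece of FAK.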